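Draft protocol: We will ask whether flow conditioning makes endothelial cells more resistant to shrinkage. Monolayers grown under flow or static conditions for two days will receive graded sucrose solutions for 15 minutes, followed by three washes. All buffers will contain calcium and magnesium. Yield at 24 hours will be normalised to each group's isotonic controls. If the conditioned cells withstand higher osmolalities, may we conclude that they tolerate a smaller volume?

Comments: Many readers would worry about cells lifting for lack of divalent cations, but your buffers supply them.

The weak point is that a single treatment defines the trait being compared. When a treatment can harm in several ways, a group that resists any one of them looks resistant to the one the investigator had in mind. Your conditioned cells might just withstand something else about sucrose solutions, and you would credit them with a volume tolerance that they lack. Firmer attachment during viscous washes is one candidate, though it is speculation.

Sucrose is not necessarily a clean probe of volume, as it can injure endothelial monolayers more than NaCl at equal nominal osmolality. The literature is inconsistent on this, so find out whether it applies to your cultures:

1. Prepare sucrose and NaCl series in the same buffer, from 500 to 4000 mOsm/kg in steps of 500. For 1500, add about 375 g sucrose or 38 g NaCl per kilogram of water.
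2. Verify the solutions by osmometry, and expose both culture groups to both series together.
3. Inspect for detachment, and fit a yield curve for each combination.
4. Claim greater shrinkage tolerance only if conditioning helps in both solutes, and set each group's limit below the fall of its more damaging curve.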